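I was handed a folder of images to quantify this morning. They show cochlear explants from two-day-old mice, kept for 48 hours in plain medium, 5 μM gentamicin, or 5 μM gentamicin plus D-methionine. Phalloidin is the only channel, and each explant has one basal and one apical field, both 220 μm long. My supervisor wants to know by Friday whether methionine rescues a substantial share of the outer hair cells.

Can I let one bundle stand for one cell? That breaks down when a drug removes the body and leaves the bundle at the surface. Cisplatin does this often enough to inflate survival, and for that drug I would want myosin VIIa staining to confirm a body under each bundle.

These cultures got gentamicin, though, at 5 μM for two days, and the tissue is neonatal mouse. Under those conditions such leftovers are rare, around one cell in fifty. That could not pass for a substantial rescue, so the images I have will do.

I'll have the filenames coded, check that the fields come from equivalent positions, and count the bundles in the three outer rows. For each treatment, I'll divide the mean count by the plain-medium mean and multiply by 100. Base and apex stay separate, since gentamicin may spare the more apical field and pooling would dilute any benefit. Then I'll compare gentamicin with and without methionine, using explants as my replicates. I can start counting this afternoon.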